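Vaccine researchers need to tell whether HIV envelope proteins on cells have been properly cut, and they use antibody staining to do it. I read that an abundant, correctly cut protein can stain feebly because a sugar chain screens the antibody's site. Probes for other regions show that it is there.

I also read about sorting lipid-anchored proteins by their preference for detergent over water. Clumped proteins partly remain in the water, probably with their lipid tucked inside, until they are unfolded. Both methods turn an unavailable feature into an apparent absence.

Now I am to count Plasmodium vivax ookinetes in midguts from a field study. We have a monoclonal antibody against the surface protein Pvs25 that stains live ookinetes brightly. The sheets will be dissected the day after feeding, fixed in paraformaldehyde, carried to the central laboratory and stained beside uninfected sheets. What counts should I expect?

My evidence that the probe works comes from material in a different chemical state. Whatever covers or reshapes a recognition site in between will push the count down. Crosslinks could be my equivalent of the sugar screen or the clump, and I might report poor transmission where it is good. I cannot predict the size of any loss, or assume that I could undo it afterwards.

There is a close precedent. In Plasmodium falciparum, the anti-Pfs25 clone 32F71 apparently misses paraformaldehyde-fixed ookinetes, probably through a change in its epitope, although it works on unfixed guts and acetone-fixed smears. Infected sheets then resemble uninfected controls. My antibody may be different, so this is only a suspicion. Before collecting, I will split known positive bloodmeal ookinetes and stain them unfixed and after our exact fixation. A tolerant antibody should find similar numbers in both. If it fails, I will locate invading ookinetes in Giemsa-stained serial 2 µm sections, or validate another stain first.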